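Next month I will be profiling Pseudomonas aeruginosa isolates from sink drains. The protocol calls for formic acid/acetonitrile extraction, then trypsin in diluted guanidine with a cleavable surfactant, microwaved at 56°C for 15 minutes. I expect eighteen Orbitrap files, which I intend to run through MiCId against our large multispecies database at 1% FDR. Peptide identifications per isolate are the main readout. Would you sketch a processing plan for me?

Your most consequential setting is the missed-cleavage allowance, and I would put it at five. Expect two to three times the peptides you would get with the conventional two. With or without surfactant, this digest produces many peptides with three to five sites still intact. A search capped at two does not consider them, so its results give no warning that over half of the attainable identifications are absent.

First, permit masses up to 6,000 Da and check that length and charge restrictions will not discard long peptides. Next, take representative files and repeat the search with allowances of two through five, at 1% FDR and with identical remaining parameters. Tabulate the peptide counts, and extend the series if five is still improving on four. Resist settling on three to save computing time, as that costs about a third of the peptides.

A big increase also tells you that digestion is incomplete. An hour at 50°C is worth testing beside your protocol, though it has not been shown to help.

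Once the comparison confirms a substantial gain, run all eighteen files at the higher allowance.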